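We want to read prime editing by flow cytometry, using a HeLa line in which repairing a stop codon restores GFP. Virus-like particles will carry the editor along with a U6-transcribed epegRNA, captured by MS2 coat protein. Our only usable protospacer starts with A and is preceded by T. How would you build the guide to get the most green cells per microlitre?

Use the exact 20-base protospacer, beginning with its A, and make sure your vector adds nothing ahead of it. The customary extra G for U6 cuts editing by these particles around three- to fivefold at some targets.

Because targets differ, also make the G-extended guide and a 20-base guide with G replacing the A. Prepare all three identically and compare green fractions in replicate wells at equal, nonsaturating volumes. Adopt the better 20-base guide unless the extended one beats it by more than the variation between wells.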